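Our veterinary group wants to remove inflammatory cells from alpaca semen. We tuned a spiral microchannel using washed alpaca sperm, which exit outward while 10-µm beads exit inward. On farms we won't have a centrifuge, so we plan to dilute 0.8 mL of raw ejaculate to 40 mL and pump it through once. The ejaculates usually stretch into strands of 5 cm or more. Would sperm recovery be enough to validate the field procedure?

No, because recovery can look excellent while separation fails. In viscous human semen, leukocyte-sized beads can mostly follow sperm outward at your dilution, perhaps because lingering gel crowds them off the inner wall. Your ropy samples could do likewise, although the evidence is narrow and alpaca gel may respond differently.

Test this before going to the farms. Note the strand length, dilute as planned, and add fluorescent 10-µm beads. Leave the pump at its tuned setting and cycle the outer collection through the channel for four passes, dropping the inner collection each time. Little removal in rounds one and two is no reason to stop, since those mainly prepare the fluid for separation in later rounds.

Count sperm and beads at every stage, and look for the bead band returning inward. Total carryover is the product of the separately measured fractions of beads retained. You will finish with about 2.5 mL, so keep the dead volume below that.

If the band stays outward, try greater dilution or arrange prewashing. Finally, examine stained smears for real leukocytes and check motility separately.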